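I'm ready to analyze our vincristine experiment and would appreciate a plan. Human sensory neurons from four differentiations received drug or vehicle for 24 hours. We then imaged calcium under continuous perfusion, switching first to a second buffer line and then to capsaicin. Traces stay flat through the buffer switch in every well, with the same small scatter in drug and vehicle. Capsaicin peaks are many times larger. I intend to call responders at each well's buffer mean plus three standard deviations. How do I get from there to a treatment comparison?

Your threshold is appropriate. It would cause trouble if vincristine made neurons react to fluid delivery, because real transients in the buffer period would push it up and hide capsaicin responders. Your traces stay flat through the buffer switch, with equal scatter in both groups. The control is therefore measuring noise, and you can use it as planned.

1. Apply the same cell selection rules to both groups, ideally with the treatment labels hidden. Remove regions that cover debris or cells that detached during the recording.
2. Choose buffer and capsaicin windows of equal length, allowing for the time solution takes to reach the chamber. Equal windows give noise the same opportunity to produce a peak.
3. For each cell and switch, calculate ΔF as the smoothed maximum minus the baseline directly before that switch. Keep the smoothing identical throughout.
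4. Calculate `cutoff = mean(buffer ΔF) + 3*SD(buffer ΔF)` from all accepted cells in each well. Doing this per well accommodates ordinary differences in dye loading and background.
5. Count the cells with capsaicin ΔF above the cutoff, and divide by the number of accepted cells in that well. Look over a few traces near the cutoff to confirm that the script is picking sensible peaks.
6. Average the well percentages within each treatment and differentiation. Compare vincristine with vehicle as paired values across the four differentiations, since cells sharing a well are not independent replicates.
7. Plot all four pairs, and report the mean difference with its confidence interval. With so few differentiations the interval may be wide, so an inconclusive result would not establish that the drug has no effect.

In the write-up, state the cutoff rule and show representative buffer and capsaicin traces from both groups, so readers can see what you counted as a response.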